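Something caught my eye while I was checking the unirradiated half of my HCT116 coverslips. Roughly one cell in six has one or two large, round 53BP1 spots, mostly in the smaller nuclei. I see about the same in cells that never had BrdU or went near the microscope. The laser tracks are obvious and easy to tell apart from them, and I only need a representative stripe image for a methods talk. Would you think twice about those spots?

No, those sound like ordinary 53BP1 nuclear bodies. They form around DNA left under-replicated in the previous cell cycle and appear mainly in G1, which fits the smaller nuclei. One cell in six is unremarkable for a cancer line, and your untreated cells show that neither BrdU nor the laser is responsible.

Go ahead and pick a cell with a clear, typical stripe, ideally with an unirradiated neighbor for comparison. Choosing one without a body makes the slide easier to read, but if one is in the frame, just call it a spontaneous G1 nuclear body.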